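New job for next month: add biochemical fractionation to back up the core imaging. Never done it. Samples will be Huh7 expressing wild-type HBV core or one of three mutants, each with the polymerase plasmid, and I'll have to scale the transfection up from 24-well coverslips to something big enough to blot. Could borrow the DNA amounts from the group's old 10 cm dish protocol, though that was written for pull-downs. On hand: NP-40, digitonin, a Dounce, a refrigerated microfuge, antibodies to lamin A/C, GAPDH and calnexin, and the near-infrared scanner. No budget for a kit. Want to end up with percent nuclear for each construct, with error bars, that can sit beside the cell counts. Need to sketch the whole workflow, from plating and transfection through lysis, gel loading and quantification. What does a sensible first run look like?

I'll pilot wild type and one mutant, with and without polymerase, in six-well plates, seeding 300,000 cells and transfecting next day with 2.2 µg core plasmid plus 0.3 µg polymerase or empty vector. Pull-down amounts could distort localisation, since excess polymerase tends to hold core in the cytoplasm. Below 1:5 polymerase to core by mass is a starting guide, and all constructs and coverslips need the same ratio.

At the imaging timepoint, I'll lyse in 200 µl isotonic buffer with 0.1% NP-40 and protease inhibitors, five minutes on ice, save input, and spin cold at 500 g for five minutes. After one wash, I'll sonicate and boil the pellet in SDS buffer, matching the cytoplasmic volume.

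Equal cell equivalents go on a 15% gel, with markers run separately. Lamin should be nuclear, GAPDH and calnexin cytoplasmic. Nuclear calnexin calls for Douncing, and suspected leakage for digitonin. Inputs should show comparable core, as even wild type can be nuclear at low expression.

Percent nuclear is nuclear over nuclear plus cytoplasmic signal, within the scanner's linear range. I'll plot mean and SD from three independent transfections of all four constructs.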